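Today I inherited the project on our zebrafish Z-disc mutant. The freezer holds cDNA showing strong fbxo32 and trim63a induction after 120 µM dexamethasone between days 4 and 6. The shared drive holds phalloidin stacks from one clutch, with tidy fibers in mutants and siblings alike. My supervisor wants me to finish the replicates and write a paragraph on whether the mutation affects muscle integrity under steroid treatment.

I cannot write "no effect" from those stacks. The drug clearly acted, but the fish went straight from quiet dishes into fixative, and their fibers may never have been strained enough to fail. More identical replicates would leave that question open.

I need them to swim before I fix them. On day 6, they will get an hour at 39 °C, fully awake, and I will probe the water itself. Then I will note deaths, add tricaine, and transfer them promptly to cold 4% paraformaldehyde for at least 18 hours. I must avoid warming them before dosing, since that can be protective.

Crossing genotype, drug, and heat gives eight groups, each needing 20 or more larvae over three experiments. Someone else can code the slides before I count stumps and compare severity classes.

There is little evidence behind the exact timing, so I will first check that treated siblings tear a little and vehicle siblings barely at all. I will also film the swimming, because inactive mutants could seem sturdy. Heat can harm proteins directly, so my paragraph will claim only how readily fibers detach under this challenge.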